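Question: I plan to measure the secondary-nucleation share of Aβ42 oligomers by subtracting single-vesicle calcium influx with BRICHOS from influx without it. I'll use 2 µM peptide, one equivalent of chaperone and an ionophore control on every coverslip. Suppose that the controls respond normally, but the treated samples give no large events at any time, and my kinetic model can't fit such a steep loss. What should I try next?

Best answer: Most people would blame unresponsive vesicles, but a normal ionophore response would dispose of that.

Look instead at the subtraction, which equates everything a reagent removes with a single process. When the reagent also alters something else feeding the measurement, both changes land in one number. Plant biologists face this with repeated iodide treatment, which clears hydrogen peroxide from petals but somehow raises the superoxide signal too, so neither oxidant alone can be blamed for misshapen cells.

Your assay sees only active oligomers. One that was made and then inactivated looks exactly like one that was never made, so you would overstate the secondary share, and retuning the model would build that error into its rate constants.

When activity falls further than the kinetics allow, suspect neutralisation. With Aβ42, BRICHOS neutralises the oligomers behind the large events, which come mainly from primary nucleation. The small events are the secondary product, and some survive.

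Add BRICHOS to preformed aggregates containing both populations, and count each separately. Expect strong suppression of only the large events. Then establish origins without the chaperone. Sample from early lag onwards at several monomer concentrations, looking for large events before fibril mass climbs. Seed with about 2% fibrils, which should leave mostly small events. Finally, use a chemically unrelated secondary-nucleation inhibitor, which should leave mostly large ones.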